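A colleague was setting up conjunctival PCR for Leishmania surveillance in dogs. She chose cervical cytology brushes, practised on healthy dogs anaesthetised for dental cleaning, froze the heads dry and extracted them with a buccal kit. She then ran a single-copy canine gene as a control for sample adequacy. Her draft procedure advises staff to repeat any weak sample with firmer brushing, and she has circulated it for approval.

Before approving this, I would try a small flocked swab. The advice to brush harder assumes that detaching cells limits yield. However, a bulky head may touch little of the conjunctival sac, and loosened cells count only if they stay on the device and then come off during extraction. In healthy cats, the gentler swab yields about five times the DNA of a cervical brush, even without any struggling. Dogs may behave differently, and brush samples alone cannot reveal what is being missed.

Take uninfected dogs without conjunctivitis, as inflammatory cells would inflate the host signal. Allocate the swab randomly to one eye and the brush to its fellow. Put both through the existing workflow, with duplicate qPCR and a standard curve to obtain efficiency E. A tenfold dilution should add about 3.3 cycles for either device if inhibition is absent.

Compute each dog's brush Ct minus swab Ct, inspect for normality and run a paired t-test. Raising (1 + E) to the average difference gives the swab's relative yield. Choose on that basis, and make no claim about Leishmania sensitivity until both devices have been used in infected dogs.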